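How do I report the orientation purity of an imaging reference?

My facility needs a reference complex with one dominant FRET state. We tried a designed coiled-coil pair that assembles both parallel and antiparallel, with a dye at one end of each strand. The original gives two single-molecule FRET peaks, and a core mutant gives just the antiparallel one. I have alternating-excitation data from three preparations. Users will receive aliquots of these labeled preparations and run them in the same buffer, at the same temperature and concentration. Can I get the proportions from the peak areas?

Best answer:

A hasty verdict would reject your histogram as a possible dye artifact, and so discard exactly the measurement you need. You can use the peak areas.

That worry applies when someone measures a labeled mutant and then uses it without dyes. Even a terminal dye can destabilize one orientation, so a weak mutation looks like a knockout although labeled wild type shows both peaks. That person needs an independent comparison of labeled and unlabeled mutant. Your users get the very material you measured, under matching conditions. Whatever the dyes contribute is part of the product, so the ordinary analysis applies.

1. Select bursts with the same thresholds for the original and the mutant. Correct for background, donor leakage, direct acceptor excitation, and differences in quantum yield and detection efficiency.
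2. Use stoichiometry to remove donor-only and acceptor-only events, and filter out bursts with bleaching. Donor-only molecules can otherwise inflate a low-FRET population.
3. Fit the original pair's histogram to find the position and width of each peak.
4. Fit the mutant with both components. Hold the parallel position and width at the original values, since an almost empty peak cannot define its own shape.
5. Calculate the antiparallel fraction as its area divided by the sum of the two areas. Confirm that reasonable changes in burst threshold leave it stable.
6. Repeat for each preparation, and report the mean and spread. If the parallel area is indistinguishable from zero, give an upper confidence limit for it instead of claiming perfect purity.

Put that fraction on the data sheet together with the dyes, attachment sites, buffer, temperature and concentration. Describe it as a property of this labeled complex. No dye-free experiment is needed before you hand out the aliquots.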